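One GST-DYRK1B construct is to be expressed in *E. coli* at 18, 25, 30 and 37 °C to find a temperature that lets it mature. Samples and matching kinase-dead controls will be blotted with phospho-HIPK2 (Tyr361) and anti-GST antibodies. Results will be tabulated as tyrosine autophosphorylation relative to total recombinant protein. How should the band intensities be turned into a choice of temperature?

A kinase can phosphorylate itself only after folding into an active form, so autophosphorylation on any tyrosine records productive folding. Signal that is missing from the kinase-dead control therefore reflects both how much protein was loaded and how well it matured. The GST signal reflects the amount loaded, and dividing by it gives a relative index of maturation:

Index = (phospho-signal ÷ GST signal) for wild type − (phospho-signal ÷ GST signal) for kinase-dead protein.

Measure the intact fusion band, with all temperatures on the same blot and both signals in their linear range.

No step in this argument uses the identity of the tyrosine. Identity would matter if the table named a residue: the same antibody, used for Tyr321 of DYRK1A, still detects that kinase's Y321F mutant from bacteria, and a kinase-dead lane cannot reveal this. A site claim for DYRK1B would thus require its own tyrosine-to-phenylalanine mutant alongside.

Here the table claims only tyrosine autophosphorylation, and the choice rests on folding. Run the series as planned and pick the temperature with the highest index.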